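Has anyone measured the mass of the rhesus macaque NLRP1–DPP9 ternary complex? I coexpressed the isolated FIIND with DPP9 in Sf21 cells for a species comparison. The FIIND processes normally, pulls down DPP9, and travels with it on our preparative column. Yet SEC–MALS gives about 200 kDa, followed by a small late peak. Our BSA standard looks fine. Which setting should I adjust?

I would change the constructs, because you are probably weighing bare DPP9 dimer. Human FIIND holds together after cleaving itself, releasing too little of the extra UPA that the ternary complex requires. What copurifies is a weak binary complex that comes apart during SEC–MALS.

Coexpress a separate SUMO–UPA, fused directly at your equivalent of human residue 1213. Macaque protein may differ, and even human results vary between labs, so test preparations with and without it. Success means a leading peak around 250–265 kDa that appears only with added UPA.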